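"No pollutants detected" can be the wrong verdict on contaminated milk. Certain magnetic particles capture long-chain PFAS but, probably because their grip is partly hydrophobic, let go in acetone. An analyst who washes away fat with that solvent may pour away the evidence. Routine cleaning misleads whenever the target travels with the dirt.

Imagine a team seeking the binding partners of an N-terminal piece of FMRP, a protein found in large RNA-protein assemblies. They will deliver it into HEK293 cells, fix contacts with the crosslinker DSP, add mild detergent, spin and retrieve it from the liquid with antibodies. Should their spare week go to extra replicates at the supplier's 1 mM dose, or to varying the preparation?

This plan also labels something as waste without looking inside, and repetition only repeats a systematic loss. The spin is the team's acetone wash. DSP probably stitches the assemblies into clumps that sink, carrying off partners that would then be reported absent.

The week should go to the preparation, specifically the dose. Ordinary concentrations of 0.5–1 mM make most of this fragment insoluble, while 1–10 µM leaves it in solution. Even a cautious descent to 50 µM stops short. The team should begin around 10 µM for 30 minutes at room temperature, explore 0.5–100 µM, and adopt the highest dose at which neither the fragment nor a known partner sediments more than it does without DSP.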